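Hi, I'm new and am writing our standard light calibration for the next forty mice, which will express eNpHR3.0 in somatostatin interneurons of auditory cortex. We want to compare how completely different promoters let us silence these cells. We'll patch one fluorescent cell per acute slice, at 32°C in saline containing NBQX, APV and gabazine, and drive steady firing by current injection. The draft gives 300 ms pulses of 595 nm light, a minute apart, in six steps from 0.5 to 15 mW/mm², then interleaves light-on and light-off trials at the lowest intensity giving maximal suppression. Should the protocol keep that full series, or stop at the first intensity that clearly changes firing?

The comparison you care about is how completely each promoter lets you silence a cell, so it helps to ask what could make a good construct look poor. The simplest explanation would be too little light. The first intensity that clearly changes firing might remove only a fifth of the spikes, and two promoters could share that threshold while only one ever stops firing altogether. Climbing through all six steps separates those cases. If both reach complete silence, the curve still shows which needs less light.

Next, could firing fall for some reason other than halorhodopsin working in your patched cell? The light also reaches neighbouring interneurons, but NBQX, APV and gabazine block the fast synaptic routes through which they would affect your recording. Heating can alter firing too. However, amber light at no more than 15 mW/mm² for 300 ms deposits very little heat in a perfused slice, so it is an implausible source of substantial silencing.

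Could the series itself distort the later trials? Halorhodopsin pumps chloride inward, which can shift the reversal potential for GABA-A currents, but those receptors are blocked and the pulses are brief. The pump also partly inactivates under illumination, and cells can fire a rebound burst afterwards. A minute between pulses leaves ample recovery time, and using one cell per slice means no cell inherits another's calibration exposure.

Finally, a patched cell can gradually fire less as the recording ages, which could resemble increasing suppression. Your interleaved trials address this, because drift affects light-on and light-off trials alike. The whole series takes only about six minutes, so stopping early would save little while discarding the information you need.

Keep the full six-step series as drafted, followed by interleaved trials at the lowest intensity giving maximal suppression. I am confident this is the right calibration for comparing how completely your promoters allow silencing.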